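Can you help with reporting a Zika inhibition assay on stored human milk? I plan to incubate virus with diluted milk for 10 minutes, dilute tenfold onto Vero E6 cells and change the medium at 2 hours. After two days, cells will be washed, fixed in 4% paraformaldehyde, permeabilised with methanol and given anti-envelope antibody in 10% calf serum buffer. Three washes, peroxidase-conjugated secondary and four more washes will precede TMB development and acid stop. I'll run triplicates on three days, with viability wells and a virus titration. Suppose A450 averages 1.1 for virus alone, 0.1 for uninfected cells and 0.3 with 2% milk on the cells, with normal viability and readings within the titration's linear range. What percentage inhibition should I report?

It helps to follow the virus and cells through the assay. The virus spends ten minutes in 20% milk, where free fatty acids released during storage can damage its envelope. It then sits on the cells in 2% milk for two hours, during which surviving particles can enter. After the medium change, the cells have almost two days in fresh medium to make envelope protein, which fixation holds in place for detection.

One concern is that leftover milk could suppress the colour reaction. To explain your result, it would have to remove most of the specific signal after a medium change, washing, fixation, methanol and seven further washes. The peroxidase only arrives near the end, when very little milk can remain, and milk proteins are routinely used as blockers in such assays anyway. Milk's own peroxidase would, if anything, add colour. I would dismiss this explanation.

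The other concern is that those fatty acids could injure the cells during their two-hour exposure, leaving fewer to make antigen. That would take substantial damage, which your normal viability argues against. The readings also lie within the titration's linear range, so saturation is not distorting the comparison.

Subtract the uninfected background from both readings. The remaining signal is (0.3 − 0.1)/(1.1 − 0.1), or 20%, so report 80% inhibition of infection, measured by cell-associated envelope antigen at two days. State that the milk was at 20% during the ten-minute preincubation and 2% on the cells, and give its storage conditions. Calculate the percentage against each day's own controls, then report the mean and spread across the three days.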